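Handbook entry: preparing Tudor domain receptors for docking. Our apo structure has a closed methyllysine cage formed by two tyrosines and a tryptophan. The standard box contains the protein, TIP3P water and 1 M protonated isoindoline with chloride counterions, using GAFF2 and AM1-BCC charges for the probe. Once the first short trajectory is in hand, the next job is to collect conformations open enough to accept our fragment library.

Open conformations arise when free probes enter the cage. Despite its charge, isoindoline can π-stack, leaving fewer available.

1. Inspect ring-centre radial distributions, because a strong 3.5–6 Å peak with persistent clusters reveals aggregation.
2. If present, add uncharged ring-centre dummy atoms with a mutual Lennard-Jones potential (Rmin = 12 Å, ε = 0.0001 kcal/mol) to block stacking.
3. Zero their interactions with all other types, so water and protein are not repelled.
4. Confirm that the peak disappears and the curve levels near one, which indicates even mixing.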